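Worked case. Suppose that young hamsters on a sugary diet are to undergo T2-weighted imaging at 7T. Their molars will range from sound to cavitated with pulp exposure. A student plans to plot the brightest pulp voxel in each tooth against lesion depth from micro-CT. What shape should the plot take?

Using intensity as a severity scale presumes that health sits at the bottom and that each stage adds signal. If normal tissue starts high, or severe damage removes signal, the scale merges some stages and reverses others.

The student may therefore get a flat line, perhaps dipping at exposure, and wrongly infer that the pulp is unaffected or recovering. This forecast is borrowed from young rats and needs testing in hamsters. In rats, sound horns are already bright, so brightness there does not indicate early pulpitis. Progression enlarges the bright area without measurably intensifying it, and the severest inflammation forms a dark zone at the exposure.

The student should first map sound, age-matched hamster horns, then record the extent of brightness through consecutive slices. Any maximum should come from a small region beneath the lesion, so that bright neighboring pulp cannot conceal darkening. Matched histology should show whether hamsters follow the rat pattern.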